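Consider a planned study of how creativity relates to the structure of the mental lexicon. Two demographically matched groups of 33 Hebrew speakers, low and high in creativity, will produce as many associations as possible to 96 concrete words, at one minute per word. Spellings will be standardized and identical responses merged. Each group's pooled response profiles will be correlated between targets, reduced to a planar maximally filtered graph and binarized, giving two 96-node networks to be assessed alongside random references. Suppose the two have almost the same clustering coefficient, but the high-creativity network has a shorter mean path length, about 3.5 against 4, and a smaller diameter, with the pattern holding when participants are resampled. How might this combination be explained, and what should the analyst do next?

A planar maximally filtered graph on 96 nodes always has 3 × (96 − 2) = 282 edges, so the high-creativity network cannot owe its shorter paths to having more links. The difference lies in where they go. The filter also builds the graph from triangles, which keeps clustering high in both groups and makes their similarity on that measure unsurprising.

Clustering is local, recording whether a word's neighbours are linked to each other, whereas path length and diameter describe the whole network. A few links between otherwise distant categories, or a few more central words, can shorten many routes while changing the proportion of closed triangles very little. Stability under resampling makes it unlikely that a handful of unusual participants produced the gap.

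The analyst should next examine community structure, comparing modularity and identifying the words and edges that bridge categories. Shuffling participants between groups and rebuilding both networks each time will provide a significance test for the differences. Repeating the analysis with equal numbers of responses per word will show how much is due to the creative group simply saying more.

The likely explanation is that both groups have similarly tight local neighbourhoods, but these are better interconnected in the high-creativity group, bringing remote concepts fewer steps apart. The next step is to test the resulting prediction that its network has lower modularity and more effective bridges between categories.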